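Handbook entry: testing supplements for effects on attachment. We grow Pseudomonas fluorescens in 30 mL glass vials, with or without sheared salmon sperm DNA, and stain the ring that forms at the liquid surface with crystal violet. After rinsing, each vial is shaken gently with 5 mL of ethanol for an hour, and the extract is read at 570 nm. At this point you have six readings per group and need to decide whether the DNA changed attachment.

1. Drain the vials and elute them again with 5 mL of 10% (v/v) acetic acid for one hour, wetting the whole ring. DNA-treated biofilm may hold back more dye from ethanol, so even tight, matching readings can hide an increase. Note any color against white paper before adding acid, but include controls and clean-looking vials so that the comparison is fair.
2. Read at 570 nm against acetic acid. If color persists, repeat for all groups until readings approach the blank, since undissolved dye goes uncounted.
3. Subtract readings from uninoculated vials processed with and without DNA, because DNA itself binds the stain.
4. Prepare standards in each solvent, because solvent affects absorbance. Calculate dye mass = corrected absorbance × dilution factor × volume / standard-curve slope.
5. Report both fractions, their sum and the share recovered by ethanol. Ethanol alone suffices only when that share is nearly complete or equal between groups.
6. Call staining unchanged only if the confidence interval for the difference in totals excludes meaningful effects. Confirm cell numbers independently, because matrix also stains.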